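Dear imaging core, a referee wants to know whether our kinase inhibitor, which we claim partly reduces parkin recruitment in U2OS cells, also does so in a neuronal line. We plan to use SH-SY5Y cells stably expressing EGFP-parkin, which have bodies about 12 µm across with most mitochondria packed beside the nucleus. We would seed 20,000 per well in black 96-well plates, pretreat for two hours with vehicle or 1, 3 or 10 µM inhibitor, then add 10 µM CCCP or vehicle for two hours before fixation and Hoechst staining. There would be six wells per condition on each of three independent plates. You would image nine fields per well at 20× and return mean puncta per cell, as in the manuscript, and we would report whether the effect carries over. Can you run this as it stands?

The dosing and replication look reasonable. Two hours of 10 µM CCCP normally recruits overexpressed parkin in SH-SY5Y cells, your wells without CCCP will reveal effects of the inhibitor alone, and three independent plates give you true replicates. These cells attach less firmly than U2OS, but the Hoechst counts will expose any serious loss.

The readout is harder to carry over. Counting puncta works in U2OS because the cells are broad and flat, so parkin-coated mitochondria can appear as separate spots. In a 12 µm body, assuming a nucleus about 8 µm across, the mitochondria share a pocket only a few micrometres wide and lie above one another. With effective resolution at 20× typically around a micrometre, and CCCP promoting further clustering, they could easily merge into one or two objects.

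Would that merely add noise? If so, your replication might rescue it. But a cluster holding half as much parkin can still count as one object, and weaker recruitment could even break a continuous patch into several spots. CCCP would still differ convincingly from vehicle, while a partial inhibition could look absent or reversed. More fields would not fix that, and higher magnification alone may not separate packed mitochondria. Measuring how much parkin reaches them avoids having to separate them at all.

I am fairly confident that puncta per cell is too risky a basis for answering the referee, so I would not run it unchanged. Keep the treatments, add a mitochondrial stain such as HSP60, and we will image confocally at 40× or higher and report the ratio of mitochondrial to cytosolic EGFP intensity per cell. First, give us a few wells with a short CCCP time course, so we can confirm that this ratio distinguishes partial from full recruitment.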